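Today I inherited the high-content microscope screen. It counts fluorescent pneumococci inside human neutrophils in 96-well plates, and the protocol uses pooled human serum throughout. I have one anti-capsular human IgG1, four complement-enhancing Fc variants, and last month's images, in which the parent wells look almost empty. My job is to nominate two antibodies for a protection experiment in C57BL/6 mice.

Whose complement will these antibodies meet? It will be the mouse's, and none of my images show that. A parent that looks idle in human serum can promote uptake in mouse serum and protect animals, so I could be overselling the variants. Counting by microscope does nothing to remove that risk.

I will put 2.5% C57BL/6 serum on the main plates. That is normally enough with human neutrophils, and I will raise it only if my positive control barely clears background. Matching wells will get 2.5% IgG/IgM-depleted human serum. Each serum needs no-antibody and irrelevant IgG1 wells, plus every candidate in its own heated aliquot (56°C, 30 minutes) to show complement dependence.

After checking equal binding, I will dilute twofold from 8 µg/mL and divide the parent concentration by the variant concentration giving equal uptake. I will keep raw counts, since normalizing would hide any improvement in the parent.

The mouse curves will decide my nominations. This species effect rests on one antibody family, so I will also request parent groups at the variant's dose and triple it.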